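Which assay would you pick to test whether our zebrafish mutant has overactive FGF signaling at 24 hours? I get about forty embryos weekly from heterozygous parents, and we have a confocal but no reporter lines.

I'd do whole-mount in situ hybridization for the FGF targets etv4 (pea3) and dusp6, using fluorescent HCR since you have a confocal. It shows both stronger and expanded expression, and it works on single embryos, which matters with only about ten homozygotes a week.

1. Raise embryos at 28.5°C and stage by morphology, since a delay can mimic altered expression. Dechorionate at 24 hours and fix overnight in 4% paraformaldehyde at 4°C.

2. Stain siblings together in one tube, so that all genotypes get identical treatment and you stay blind.

3. Image the midbrain-hindbrain boundary, tailbud and any tissue with a phenotype, using fixed settings with room for brighter signal.

4. Recover each embryo into a numbered well and genotype by PCR. Test this on spare stained embryos first, and keep the amplicon short because fixation damages DNA.

5. Measure background-subtracted intensity and domain size, and compare homozygotes with wild-type siblings across three clutches. Overactivity should make both targets brighter, broader or ectopic.

Validate the probes on ordinary wild-type embryos to save your mutants. About 10 µM SU5402 from 18 to 24 hours should sharply reduce signal relative to DMSO. Later, reversing the mutant's excess with a lower dose would support dependence on FGF receptors, which matters because other receptors also drive these genes through ERK. If your mutation is in either target, substitute spry4 or etv5b.

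Conventional chromogenic in situs are cheaper if you can borrow probes, and show expanded domains well, but are poor for modest intensity changes. Single-embryo qPCR is quicker if you expect a body-wide increase, though it dilutes local effects. Phospho-ERK staining is the best follow-up for showing pathway activity directly, but it needs rapid fixation and isn't specific to FGF.

If 24 hours looks normal, try around ten somites before giving up, since negative feedback can damp an earlier excess.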